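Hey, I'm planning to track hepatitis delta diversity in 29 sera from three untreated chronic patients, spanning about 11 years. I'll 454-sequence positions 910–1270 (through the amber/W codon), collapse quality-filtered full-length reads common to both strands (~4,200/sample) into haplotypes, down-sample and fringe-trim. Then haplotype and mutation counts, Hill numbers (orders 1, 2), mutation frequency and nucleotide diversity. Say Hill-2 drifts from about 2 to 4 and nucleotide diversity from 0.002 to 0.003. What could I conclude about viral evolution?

Your amplicon includes the amber/W site, where host ADAR1 editing can split each haplotype into two. Could one position matter? At diversity this low, it could. It contributes about 2p(1−p)/361 to nucleotide diversity, where p is the edited fraction. That reaches 0.0014 at 50% editing, more than your entire 0.001 rise, and an even split also doubles Hill-2. Even a shift from 10% to 40% editing adds about 0.0008 and multiplies Hill-2 by roughly 1.6. Your filters will retain these reads because the edits are real.

So you can't yet conclude that the virus is diversifying. Mask that position, re-collapse the haplotypes, recompute the indices and report editing separately. A rise that survives would support evolutionary diversification.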